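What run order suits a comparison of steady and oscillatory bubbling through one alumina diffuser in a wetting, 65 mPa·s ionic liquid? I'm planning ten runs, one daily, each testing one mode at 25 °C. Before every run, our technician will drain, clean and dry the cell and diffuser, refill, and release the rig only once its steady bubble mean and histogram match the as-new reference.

Sharing hardware between conditions raises the question of whether one run can affect the next. With viscous, wetting liquids it can: oscillation leaves subsequent steady bubbles smaller, probably through liquid retained in the pores, and a mixed order then understates its benefit.

For that to happen, though, the altered state must survive into the next run. Your diffuser is dried each time, and its original baseline is confirmed before you start. Yesterday's mode therefore cannot be lowering today's control.

Use ordinary randomisation. Divide the days into five pairs and toss a coin for which mode leads each pair. Match mean outlet flow, let size stabilise, and analyse the five paired differences.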